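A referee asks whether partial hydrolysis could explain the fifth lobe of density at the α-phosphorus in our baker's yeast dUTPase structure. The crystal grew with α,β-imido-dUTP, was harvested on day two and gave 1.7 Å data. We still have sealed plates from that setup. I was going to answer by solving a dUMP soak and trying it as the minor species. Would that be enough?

No, because soaked dUMP can bind in a relaxed orientation that misses the lobe, making you reject hydrolysis wrongly. Use your sealed plates. Leave them unfed until omit maps show a sharp monophosphate without β- or γ-phosphates, and build that product afresh. It may remain as inversion left it, with an oxygen in your lobe, although metal and leaving group are no longer visible. Refine this pose against the day-two data at 1 − q, with substrate at q. The precedent is one enzyme, so show the referee both references superposed.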